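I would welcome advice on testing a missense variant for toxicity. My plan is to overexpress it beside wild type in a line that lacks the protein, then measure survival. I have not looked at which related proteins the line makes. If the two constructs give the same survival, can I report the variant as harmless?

You cannot if both kill, so add empty vector and blot for paralogs. Wild-type toxicity can depend on a paralog and conceal a harmful variant, as happens with JIP3 and JIP4 in HeLa cells. Your protein needs its own test. If wild type is toxic and a paralog is present, repeat all three plasmids with control and paralog siRNA, checking knockdown and matched expression by blot. Toxicity that persists only with the variant, confirmed with another siRNA, supports a toxic gain of function. If the constructs stay alike or vector cells suffer, use inducible or endogenous expression before reporting.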